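Read the sequences hastily, and you would say that a virus loses most of its diversity on entering a mosquito. But the bloodmeal used as the baseline can carry scattered false variants, probably from oxidation of RNA in blood. They pass quality filters, so some of the lost diversity never existed.

Now picture daily images of synaptic spots in a young mouse's cortex. You score each vanished spot as a loss and each new one as a gain. Some spots simply move, however, and each move earns you two events. The mechanisms differ, but both analysts treat every discrepancy as something new, and both count too much.

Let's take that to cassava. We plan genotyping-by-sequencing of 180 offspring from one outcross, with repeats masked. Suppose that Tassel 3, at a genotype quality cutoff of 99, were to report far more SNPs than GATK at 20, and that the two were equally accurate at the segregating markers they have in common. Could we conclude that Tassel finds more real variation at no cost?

Notice that accuracy would be measured on one set of things and credited to another. Wherever any mismatch can create an entry, the extra entries may just be mistakes on unchanged material. The unmutated viral bases and the surviving spots correspond here to sites where the whole family is homozygous. Miscall a plant or two as heterozygous and you have a new SNP. You would be praising error as sensitivity.

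So no, we couldn't. In fact, at those very cutoffs Tassel 3 can yield some thirty times more spurious SNPs, at monomorphic sites that your comparison never visits. The evidence for that figure is narrow, and involves old software.

Unlike the microscopist, who needs rapid movies, you need no new data, because inheritance tells you what to expect. Sort every site by its fraction of heterozygotes. Under 0.2, treat it as monomorphic and count each minor-allele call as false. Over 0.8, all offspring should be heterozygous, so count the homozygotes. Split the middle at a minor allele frequency of 0.37, with one heterozygous parent below and two above, and count calls that contradict that cross. Then compare your callers class by class.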